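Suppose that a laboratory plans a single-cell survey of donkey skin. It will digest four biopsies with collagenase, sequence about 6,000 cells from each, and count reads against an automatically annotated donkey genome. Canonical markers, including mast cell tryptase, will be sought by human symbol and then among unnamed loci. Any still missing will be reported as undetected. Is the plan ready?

The two searches assume that every gene has either the right name or no name. There is a third possibility, which is that it has another gene's name. Its reads are then counted normally, but both searches pass over it.

Here, a wrongly named tryptase would be reported as undetected, while the mast cells were credited with a gene they might not express. In the horse reference EquCab3.0, tryptase appears to sit under RET, the symbol of a receptor tyrosine kinase. That justifies checking the donkey annotation, although it does not show that there is an error or which symbol would be involved.

The plan needs an addition before any absence is reported. The analyst should locate mast cells through MS4A2, FCER1A, LTC4S, HPGDS and GATA2, rank their markers by fold change, and extract the proteins of any incongruous entries. A product of roughly 275 residues, closely resembling human tryptases and retaining the catalytic histidine, aspartate and serine, would be strong evidence of tryptase. If its expression also follows MS4A2 and FCER1A, it should be reported as tryptase, with the annotated symbol in parentheses.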